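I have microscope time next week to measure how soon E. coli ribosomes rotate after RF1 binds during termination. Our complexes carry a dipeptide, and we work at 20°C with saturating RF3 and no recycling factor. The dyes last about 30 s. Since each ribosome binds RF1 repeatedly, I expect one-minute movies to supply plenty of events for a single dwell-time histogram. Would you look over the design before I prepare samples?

That histogram would give a time far too short, because it would mostly contain rebindings. Only the first binding releases a peptide, and only that one includes the slow activation that precedes rotation. Expect about 30 s for it, against a fraction of a second for repeats. Neither peptide release nor a shortage of RF3 accounts for the difference.

First, start recording before RF1 reaches the intact dipeptidyl-tRNA complexes, so that you can identify each first binding. Give those events their own histogram, whose mean is your answer.

Second, lower the illumination and improve oxygen scavenging until the dyes last around 300 s. Your present lifetime would discard half of the first events and halve their apparent mean. Extend the movies to six minutes, at 10 frames per second.

Third, measure the temperature at the sample, because ten degrees of warming cuts the wait to about a second.

Finally, confirm separately that your peptide leaves in roughly 0.5 s, and that RF1 departs after rotation at about 1 per second in both event classes.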